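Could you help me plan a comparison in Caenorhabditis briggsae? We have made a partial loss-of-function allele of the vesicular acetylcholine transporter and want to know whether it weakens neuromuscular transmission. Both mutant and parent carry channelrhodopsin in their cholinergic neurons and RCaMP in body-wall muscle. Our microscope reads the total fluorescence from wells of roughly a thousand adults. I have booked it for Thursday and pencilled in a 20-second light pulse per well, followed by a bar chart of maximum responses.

Comparing maxima is customary, but it could make a severe loading defect look healthy. In C. elegans, such mutants can reach normal calcium peaks with almost no evoked current, probably because their muscle becomes more excitable. Their weakness emerges under prolonged drive, presumably as usable vesicles run out. Your pulse would end too soon.

Record a baseline, then keep the blue light on for about 120 seconds, using at least three independent cultures. Subtract the offset caused by the light, and confirm that worms raised without retinal give flat traces.

Next, divide each well's fluorescence change by its own peak change, and plot mutant minus parent. Earlier fatigue will pull that curve below zero after the peak. Summarise each well by its mean normalised signal over 90–120 seconds.

That window is only a suggestion from another species, so adjust it in a pilot, fix it, and test fresh cultures. Check that delayed or weak responses are not distorting the score. Faster fading would support impaired transmission, although shape alone cannot distinguish loading from recycling.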